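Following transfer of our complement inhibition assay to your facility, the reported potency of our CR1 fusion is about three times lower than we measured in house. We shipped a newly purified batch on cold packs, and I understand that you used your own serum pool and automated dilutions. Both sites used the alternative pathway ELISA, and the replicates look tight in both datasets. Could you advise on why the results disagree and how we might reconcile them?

The serum is my first suspect, since stronger alternative pathway activity or a higher serum percentage raises the IC50. However, batch and dilution method also changed, and tight replicates cannot exclude systematic bias. I suggest these checks:

1. Send us your serum and original batch on dry ice, so we can test both batches in both pools on one plate. If the gap follows the serum, we should adopt one pool, concentration and incubation time.
2. If it follows the batch, compare shipped and retained material by A280, size exclusion and potency to separate shipping damage from purification differences. If your fusion carries two CR1 units, check for clipping by SDS-PAGE too. Losing one can cut alternative pathway potency severalfold, probably through lost avidity for C3b, while classical potency falls much less.
3. We should include manual dilutions on that plate, and correct mixing or adsorption losses if automation differs.

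If a gap remains, reporting potency against a shared reference should cancel most site effects.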